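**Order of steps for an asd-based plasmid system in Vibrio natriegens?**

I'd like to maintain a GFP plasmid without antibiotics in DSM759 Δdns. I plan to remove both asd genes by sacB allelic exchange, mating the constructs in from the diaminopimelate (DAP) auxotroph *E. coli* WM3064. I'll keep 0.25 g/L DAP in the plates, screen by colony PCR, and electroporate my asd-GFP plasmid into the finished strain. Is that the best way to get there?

Don't rely on getting that plasmid-free double mutant. In your background, removing the last asd gene yields no mutants at that DAP concentration. The evidence is thin, and the cause is unknown. The cells might not import DAP, or they might take it up and still grow too poorly to be recovered. You can test feeding while also trying the alternative.

1. Delete either asd gene. Both enzymes are active, and either single mutant grows unsupplemented, so success here says nothing about DAP rescue.

2. Build a complementing plasmid that expresses asd. Leave out the homology arms so that your deletion construct isn't directed to the plasmid. If you switch to CRISPR, leave out the guide target too.

3. Make two derivatives of the single mutant, one with this plasmid and one with empty vector.

4. Arrange to exclude the donor. WM3064 grows on DAP plates, and its colonies can pass for your mutant because they also need DAP. One workable way is to give the recipients a kanamycin-resistance helper plasmid and select with 250 µg/mL kanamycin. The donor, including its deletion construct, must be kanamycin-sensitive.

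5. Attempt the second deletion in both derivatives side by side. Give the empty-vector strain DAP, lysine, threonine and methionine. This comparison matters most, because failure in the fed strain alone looks just like failed editing.

6. Identify deletions by diagnostic PCR with primers specific to the chromosomal locus, and test confirmed fed clones with and without DAP.

If the fed strain gives DAP-dependent mutants, your original order is usable. If only the complemented strain gives mutants, carry on with them, but don't report that as proof of an import defect. If neither does, check the allelic exchange and whether the plasmid expresses Asd.

Complementing beforehand is how essential genes are normally handled, though it hasn't been established for this case. Unless your fed strain delivers, make it your first route.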